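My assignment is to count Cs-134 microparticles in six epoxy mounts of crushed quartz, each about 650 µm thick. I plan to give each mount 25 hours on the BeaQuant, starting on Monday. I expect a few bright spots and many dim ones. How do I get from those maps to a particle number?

At this thickness, surface air pockets make dim spots too, so a brightness threshold would overcount. My priority is polishing below about 100 µm, which leaves almost none of those.

Then I'll plot what fraction of each questionable spot's counts arrives in each of the 25 hours. Typically, pockets ramp up for hours before levelling, dust tails off, and particles don't change. I'll compare with same-run confirmed particles, dim ones included, plus distant pockets and intact blank epoxy. Only if those pockets ramp up and the rest stay flat will I strike rising spots as likely artifacts.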